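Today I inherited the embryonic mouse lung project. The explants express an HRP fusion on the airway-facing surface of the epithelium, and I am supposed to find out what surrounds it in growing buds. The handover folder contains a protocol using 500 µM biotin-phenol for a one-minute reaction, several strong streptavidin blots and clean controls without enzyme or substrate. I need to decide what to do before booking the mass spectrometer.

I still don't know where the biotin is. Every bud is wrapped in basement membrane, which could collect most of the label if radicals saturate the apical targets and move on. The blots and controls would look just as good.

I'll therefore stain fusion and biotin together and measure their peak separation from lumen to mesenchyme. My main job is then to turn the reaction down until those peaks meet. I'll test 500, 50, 40, 20 and 10 µM, each with 30 minutes of loading and a minute of 1 mM peroxide. A 15-second reaction is my fallback.

For each cell I'll take R = (apical signal − background) / (matrix signal − background), looking for a high value with repeatable staining. If 30 minutes in 0.05% collagenase removes distant signal from fixed explants, that implicates matrix.

I'm borrowing thinly tested numbers from fly tissue, so the booking waits for convincing lung images. Switching to slices or a Golgi bait will mean titrating afresh.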